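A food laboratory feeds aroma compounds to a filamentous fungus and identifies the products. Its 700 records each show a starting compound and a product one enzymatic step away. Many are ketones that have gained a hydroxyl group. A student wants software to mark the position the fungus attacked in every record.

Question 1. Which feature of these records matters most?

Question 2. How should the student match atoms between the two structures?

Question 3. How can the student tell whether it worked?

Answer 1. The added oxygen has no source, because co-reactants are missing.

Answer 2. Use maximum common substructure alignment, which leaves that oxygen unmatched. LocalMapper performs comparably. RXNMapper may reuse the ketone oxygen as the hydroxyl, probably explaining why it gives about three times as many partly correct labels.

Answer 3. Compare a random sample with hand labels, since this ranking has narrow support. Tally exact, partial and neighbour-only matches separately, because accepting any overlap rewards spurious extra atoms. Examine partial matches for existing atoms assigned to new groups.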